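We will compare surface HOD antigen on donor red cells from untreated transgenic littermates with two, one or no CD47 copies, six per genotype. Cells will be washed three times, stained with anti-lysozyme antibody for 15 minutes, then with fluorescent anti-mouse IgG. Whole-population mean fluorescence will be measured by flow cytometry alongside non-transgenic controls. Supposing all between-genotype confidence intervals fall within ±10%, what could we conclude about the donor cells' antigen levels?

I start with the antigen in the donor's circulation. Could CD47 deficiency remove antigen-rich cells before we bleed the mice? CD47-null red cells are cleared quickly in normal recipients, but they survive reasonably normally in their own deficient hosts, and these untreated donors have no anti-HOD antibody to select against bright cells. In any case, the cells that remain are the donor population we want to describe.

Next come the washes. HOD is anchored in the membrane, so it should stay with the cells. Fragile cells could lyse, but to conceal a real difference, the loss would have to be substantial and depend on both genotype and antigen level. I see no reason to expect that from ordinary washing.

Then the antibodies turn antigen into fluorescence. Mature red cells have essentially no endocytosis, and there are no phagocytes to speak of to strip antigen during a 15-minute stain. Limiting antibody or agglutination could distort the signal, but flattening a real difference into such narrow intervals would take severe reagent limitation or a coincidentally offsetting error. Both are unlikely with ordinary titration and singlet gating.

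Provided staining is clearly above the non-transgenic background, I would conclude that mean antibody-accessible surface HOD per cell is equivalent, within about 10%, across donors with two, one or no CD47 copies. Because the confidence intervals lie inside that margin, this is positive evidence of similarity. It describes the cells' starting antigen level, leaving open what happens after transfusion.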